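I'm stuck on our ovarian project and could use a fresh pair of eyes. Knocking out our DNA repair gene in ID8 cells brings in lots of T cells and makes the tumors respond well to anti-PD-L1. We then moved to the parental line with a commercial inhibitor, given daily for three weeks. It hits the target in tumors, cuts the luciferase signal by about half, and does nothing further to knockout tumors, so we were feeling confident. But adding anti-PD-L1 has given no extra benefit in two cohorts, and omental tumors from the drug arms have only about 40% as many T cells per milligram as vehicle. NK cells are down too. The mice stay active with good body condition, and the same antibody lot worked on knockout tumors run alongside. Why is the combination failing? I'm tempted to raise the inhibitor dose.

My best bet is that the inhibitor is suppressing the lymphocytes that anti-PD-L1 needs, so I wouldn't raise the dose. The knockout affects only tumor cells, whereas the drug also reaches dividing T and NK cells, which depend on DNA repair. Mice can look well and tumors can grow more slowly despite this. It varies by compound and model, so check before running another combination cohort.

1. Test lymphocyte toxicity first. Get absolute blood, spleen and tumor CD45+ and subset counts around day five, before tumor sizes diverge, and titrate the drug on dye-labeled, CD3/CD28-stimulated T cells for three days alongside ID8. If T cells suffer at relevant exposures, try a lower dose, three days on and four off, or a week of drug followed by antibody. A structurally unrelated inhibitor helps show whether the toxicity is on target.
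2. If lymphocytes are unharmed, inhibition may not trigger the recruitment signals that permanent gene loss does. Compare Cxcl10, Ccl5 and interferon-stimulated genes in treated and knockout tumors. This would explain the missing benefit better than the fall below vehicle.

The decisive experiment is to give knockout tumors anti-PD-L1 with or without inhibitor, alongside matching isotype arms. If the drug depletes their T cells and blunts the response, it is acting against the host immune response. Your earlier knockout result doesn't exclude that unless it included antibody.

Also compare drug with vehicle on parental tumors in wild-type and Rag2-deficient mice. A similar proportional drop in both means the drug's benefit doesn't need T or B cells.

If no schedule or compound spares lymphocytes while controlling tumors, use inducible knockdown in established tumors to see whether tumor-directed delivery is worth pursuing.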